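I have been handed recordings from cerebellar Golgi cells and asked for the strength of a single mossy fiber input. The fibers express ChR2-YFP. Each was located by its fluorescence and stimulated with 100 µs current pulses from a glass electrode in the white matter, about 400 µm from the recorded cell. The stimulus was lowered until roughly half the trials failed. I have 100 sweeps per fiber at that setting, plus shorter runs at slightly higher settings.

The size of an evoked current depends on how the terminal was depolarized. A weak, brief flash aimed at a terminal is thought to depolarize it slowly and admit less calcium, so successes can be late, jittery and only about 40% of the unitary size. That evidence is limited and labs differ. With such data I would check by raising pulse energy and measuring where the response plateaus.

What drove these fibers, though? It was current from an electrode in the white matter, and the opsin construct served only as a label. Whenever the axon reached threshold, a fully formed spike traveled into a resting terminal. Turning the current down changed how often that happened without weakening release. Ordinary minimal stimulation analysis is therefore right.

I will sort successes from failures against baseline noise and confirm that latency and shape are consistent. I will use the stronger runs to look for an amplitude step that would suggest a second axon. Then I will report each fiber's mean success amplitude, with its failure rate alongside.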